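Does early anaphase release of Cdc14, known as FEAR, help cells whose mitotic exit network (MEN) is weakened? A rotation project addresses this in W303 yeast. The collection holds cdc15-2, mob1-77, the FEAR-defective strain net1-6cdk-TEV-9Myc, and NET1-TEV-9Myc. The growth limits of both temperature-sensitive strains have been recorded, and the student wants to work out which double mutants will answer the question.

A quick cross of these stocks could show enhancement where the phosphosite substitutions alone give suppression.

To see why, consider what sets colony growth. In a MEN mutant, let M be the effect of the substitutions, T that of the tag, and J any effect arising only when both occupy one protein. The tagged mutant shows M + T + J, and the tagged wild type shows T. Subtraction leaves M + J, whose sign can be opposite to that of M. Indeed, tagged net1-6cdk reportedly worsens cdc15-2, while the untagged allele suppresses it. Isolating M requires removing the tag, which dictates the procedure.

1. Amplify the substituted region from the stock, leaving out the tag.
2. Insert a counterselectable cassette at NET1 in your wild type and replace it with that fragment. Use a diploid if disruption impairs growth.
3. Sequence all of NET1, confirming the native stop codon and every site, since transfer can be partial.
4. Cross to each MEN mutant, germinate at 23°C, and genotype by PCR or sequencing. Confirm that single mutants stay temperature-sensitive, because W303 can carry a dominant mob1-77 suppressor.
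5. Spot tenfold dilutions of several independent doubles beside single-mutant siblings, below and above each growth limit. Use spo12Δ only as an enhancement control, since it may act outside FEAR.
6. Verify that Cdc14 stays nucleolar as spindles start elongating. In synchronized net1-6cdk cells at 25°C, expect release roughly ten minutes late, with essentially normal spindle breakdown, resequestration and separation.

Evidence for the reversal covers one allele and is partly unpublished. You can test for J by comparing wild-type and mutant alleles, each with and without the tag. Finally, M includes everything the substitutions do, so suppression does not prove that FEAR inhibits the MEN.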